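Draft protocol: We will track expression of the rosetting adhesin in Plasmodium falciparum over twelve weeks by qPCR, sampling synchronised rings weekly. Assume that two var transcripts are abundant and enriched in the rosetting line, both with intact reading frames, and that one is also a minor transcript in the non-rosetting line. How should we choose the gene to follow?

Comments: The tempting shortcut is to require a clean negative in the control. Requirements modelled on the ideal positive throw away real ones that look different. Fly mutants can likewise be rejected for a normal PCR band despite lacking the protein, possibly because of a small lesion elsewhere.

Here the shared transcript would be rejected, and you might spend twelve weeks tracking the wrong gene. A transcript confined to the rosetting line can encode a passenger, even when its antibody stains almost every mature infected cell. The likely explanation, on limited evidence, is that cells display two variants. Choose by function before starting the time course.

1. Produce NTS-DBLα from both variants at once.
2. Incubate each with uninfected erythrocytes at 100 µg/ml for an hour on ice, and measure binding by flow cytometry.
3. Raise IgG against each, and test staining and rosette disruption, using 0.1–100 µg/ml for disruption.
4. Follow the gene supported by all three results.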